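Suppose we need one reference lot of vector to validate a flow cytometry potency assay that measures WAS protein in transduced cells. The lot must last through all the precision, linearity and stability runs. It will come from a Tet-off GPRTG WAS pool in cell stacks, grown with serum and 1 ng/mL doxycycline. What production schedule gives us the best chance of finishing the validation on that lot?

Each harvest contributes its infectious titer Tᵢ times its volume Vᵢ, so the supply is Y = ΣTᵢVᵢ. With processing recovery r and q units consumed per assay, the lot supports rY/q assays. Induction should therefore be judged by Y.

If draining leaves a fraction f of the medium, n changes leave roughly C₀fⁿ of the initial doxycycline concentration C₀, ignoring drug held in cells. Daily feeding thus clears the drug anyway, and a rinse only brings that forward. Any lasting harm to output, however, affects every later term in Y.

Algebra cannot settle that balance, but for this pool in stacks the outcome is known: rinsing makes Y smaller and less repeatable. In fixed beds, a volume exchange appears, from sparse comparisons, to enlarge a three-harvest sum but shrink a seven-harvest sum relative to perfusion alone.

For our stacks, then, we seed 2 × 10⁴ cells/cm², grow for 96 hours, and drain and refill with drug-free medium without rinsing. We change it daily, discard the 24-hour collection, and build the reference lot from 48 hours onward.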